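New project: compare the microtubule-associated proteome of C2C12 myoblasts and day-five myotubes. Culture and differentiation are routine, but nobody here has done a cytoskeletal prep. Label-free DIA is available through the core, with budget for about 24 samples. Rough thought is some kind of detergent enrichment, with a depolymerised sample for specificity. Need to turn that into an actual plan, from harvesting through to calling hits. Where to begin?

Begin with a tubulin staining and blotting pilot, because myotube microtubules can resist depolymerisation. Try 10 µM nocodazole for an hour, adding 30 minutes on ice if needed.

Rinse and extract on the plate for three minutes at 37 °C in PHEM buffer with 0.2% Triton, 25% glycerol and protease inhibitors, maintaining nocodazole in treated samples. Pipette gently, as myotubes peel. Dissolve the residue in 5% SDS for S-Trap digestion.

Run both stages with and without drug from four independent cultures (16 samples), plus eight matching untreated whole-cell lysates to account for expression.

Normalise residues to histones within each stage. Call candidates at twofold depletion and 5% FDR in limma, checking tubulin and MAP4, then test the stage-by-treatment interaction. Image leading hits and any that rise, since relocation can mask binding. Avoid dynein and dynactin as controls, because nocodazole can move them to the nuclear envelope, which stays in the residue. This may differ between myoblasts and myotubes, so check nuclear rims in both.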